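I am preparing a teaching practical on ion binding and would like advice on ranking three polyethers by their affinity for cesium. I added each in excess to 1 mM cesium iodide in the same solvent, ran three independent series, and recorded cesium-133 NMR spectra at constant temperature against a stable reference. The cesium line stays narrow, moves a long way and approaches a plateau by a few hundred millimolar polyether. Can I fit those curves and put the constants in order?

Different nuclei within one molecule can yield different apparent dissociation constants in a weak-binding titration, especially when some shift only slightly or almost linearly. When a molecule offers several signals, the one selected can therefore decide a ranking, and the signals need comparing before they are fitted together.

You are observing a monatomic ion with one resonance, and that same resonance reports on all three polyethers. There are no competing probes to reconcile, so go ahead with your ordinary fits.

For each series, fit δ = δ₀ + Δδmax·L/(Kd + L) by nonlinear least squares, with L as the polyether concentration. If a fitted Kd comes near your 1 mM cesium concentration, switch to the quadratic binding equation to allow for ligand depletion. Your curves approach a plateau, so they should determine both Kd and Δδmax. Look over the residuals as you would for any fit.

Calculate a confidence interval from each set of three series, and list the polyethers from lowest Kd to highest. The lowest binds most tightly, and any pair that differs by less than the uncertainty can be presented to the class as unresolved.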